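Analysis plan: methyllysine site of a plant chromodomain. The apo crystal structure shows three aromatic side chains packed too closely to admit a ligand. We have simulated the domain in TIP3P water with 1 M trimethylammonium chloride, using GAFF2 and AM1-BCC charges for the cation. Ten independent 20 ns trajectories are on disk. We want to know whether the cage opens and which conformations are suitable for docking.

Cluster the equilibrated frames on the RMSD of the cage side chains, and examine the small clusters as carefully as the large ones. Closed states usually dominate, so keeping only the leading cluster could lose the conformation we need. We will provisionally exclude the first 10 ns of each run and confirm that the cosolvent has spread through the box by then.

Concentrated probes need extra attention when they have aromatic rings, which can stack despite a net charge and leave fewer molecules free to visit the protein. That situation calls for a repulsive dummy atom at each ring centre. Trimethylammonium is a small aliphatic ion and cannot π-stack. We will therefore analyse the existing trajectories with their standard parameters.

For each cluster representative, we will measure pocket volume and cross-cage distance, then inspect the site visually. Known ligands will be docked into the open candidates. Conformations that reproduce the known poses to better than 2 Å RMSD will go forward to screening.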